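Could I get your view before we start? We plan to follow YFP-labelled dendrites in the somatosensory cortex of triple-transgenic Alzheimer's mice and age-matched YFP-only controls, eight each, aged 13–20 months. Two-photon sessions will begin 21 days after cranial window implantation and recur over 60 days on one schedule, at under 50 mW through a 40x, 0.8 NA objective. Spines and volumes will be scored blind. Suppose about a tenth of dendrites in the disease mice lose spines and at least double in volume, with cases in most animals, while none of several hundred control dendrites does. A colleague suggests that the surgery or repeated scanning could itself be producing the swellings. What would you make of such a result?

I would start by setting the possible injuries against the size of the effect. Inflammation after a clean window implantation largely subsides over roughly two to four weeks, so day 21 catches its tail, and imaging continues to about day 81. Surgical swellings should cluster early, lie near the surface and affect controls too. With, say, 300 control dendrites, a shared 10% rate would give 30 cases, whereas zero puts the rate below roughly 1%. Cases in most disease mice also rule out one or two bad windows.

Next I consider the light. Under 50 mW is well below the few hundred milliwatts at which sustained scanning typically causes heating damage. Nonlinear damage at the focus is possible at lower power, especially with prolonged dwelling, but scattering reduces what arrives, and each pixel normally receives only microseconds of exposure. Such injury tends to produce beading within minutes to hours, which would be recognisable, and the controls receive the same exposure.

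What remains is that diseased dendrites might be unusually vulnerable to a procedure that healthy ones tolerate. I cannot strictly exclude that, but to explain the result it would have to turn an undetectable injury into doubled volume in a tenth of dendrites while sparing their neighbours. Amyloid and tau pathology are developing at these ages and already offer a natural cause of patchy dystrophy, so I think a purely procedural origin is unlikely.

I would read the result as disease-associated dendritic degeneration, with spine loss and swelling, and go ahead as planned. Surgery or scanning alone does not explain it, although it would not tell me whether amyloid or tau is responsible. If your colleague wants reassurance about heightened vulnerability, finding similar swellings in fixed sections from the unoperated, unscanned hemisphere would provide it cheaply.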